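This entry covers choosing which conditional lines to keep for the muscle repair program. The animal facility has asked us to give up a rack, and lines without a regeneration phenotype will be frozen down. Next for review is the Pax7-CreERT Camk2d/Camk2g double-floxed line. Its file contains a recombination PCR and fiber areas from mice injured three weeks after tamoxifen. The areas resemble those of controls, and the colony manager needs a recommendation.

1. Keep the line for now. Preliminary evidence suggests CaMKII survives at least three months in resting satellite cells, so these muscles may have healed using leftover protein.
2. Injure new tamoxifen-treated mutants and controls, then allow eight weeks of repair. Division dilutes the protein, which waiting cannot reliably remove.
3. Blot myoblasts from a parallel injured cohort against controls, because PCR cannot demonstrate protein loss.
4. Once depletion is confirmed, reinjure the same muscle. Base the colony decision on fiber areas 14 days later, because this repair starts without the kinase.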